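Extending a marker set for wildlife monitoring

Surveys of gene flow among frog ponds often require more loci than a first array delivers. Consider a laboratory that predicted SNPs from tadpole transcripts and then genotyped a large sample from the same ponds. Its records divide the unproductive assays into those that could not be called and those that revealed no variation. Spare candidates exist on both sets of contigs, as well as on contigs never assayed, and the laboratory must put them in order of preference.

Rank untried and previously failed contigs together at the top, avoiding earlier oligo positions, and place monomorphic contigs last regardless of design score. Discarding every unproductive contig wastes good candidates, because technical failure is mostly specific to a site. Absence of variation tends to recur, probably because neighbouring predictions share misleading reads. If the upper group needs two assays per usable marker, allow about three for the lower. This allowance is provisional and should be checked in a pilot by multiplying each group's assay success by its polymorphic fraction among working assays.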